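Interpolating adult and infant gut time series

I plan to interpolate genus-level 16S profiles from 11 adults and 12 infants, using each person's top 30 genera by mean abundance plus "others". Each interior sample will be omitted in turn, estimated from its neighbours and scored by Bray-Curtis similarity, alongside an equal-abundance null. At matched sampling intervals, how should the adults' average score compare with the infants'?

Your score depends mostly on how far the community moves between samples. Adult guts fluctuate around a fairly stable composition, whereas infant guts undergo succession, with abrupt blooms and shifts around feeding changes and illness. As a rough estimate, adults might turn over 10 to 20% of their genus-level abundance between closely spaced samples, and infants 20 to 35%. Averaging neighbours follows gradual drift well but misses those jumps.

Pooling into "others" could flatter the scores, because opposing errors within that bin cancel. However, each person's top 30 genera probably cover roughly 90 to 95% of adult reads and more in infants. The hidden error cannot exceed the bin's share, and if about a third of it is mispredicted, the inflation is only around 0.02 to 0.03. That slightly favours adults, but is unlikely to explain a gap near 0.1. Rescoring without pooling would confirm this.

Infants dominated by one genus can also be very easy to predict for weeks. Those stretches will narrow the gap and may put some infants above some adults, but they would need to fill most of the series to reverse the averages.

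I would expect adults to score higher, roughly 0.8 to 0.9 against 0.7 to 0.8 at intervals of a few days, with more spread among infants. Both should comfortably beat the equal-abundance null. That null will probably be lower for infants because their communities are less even, so compare the groups on raw similarity rather than improvement over it.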